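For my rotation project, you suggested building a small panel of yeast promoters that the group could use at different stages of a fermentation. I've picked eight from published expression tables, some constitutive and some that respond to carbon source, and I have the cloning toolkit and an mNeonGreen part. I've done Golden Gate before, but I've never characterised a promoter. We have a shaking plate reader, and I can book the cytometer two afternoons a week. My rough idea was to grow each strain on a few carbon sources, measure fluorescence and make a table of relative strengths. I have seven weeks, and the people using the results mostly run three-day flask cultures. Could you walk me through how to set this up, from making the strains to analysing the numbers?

I'd measure each promoter over a three-day flask culture, since that is how people will use them, and use the plate reader only to screen clones and carbon sources. Strength on ethanol alone doesn't reliably predict strength after glucose runs out. ADH2, for example, is strong on ethanol but can stay weak late in a minimal-medium glucose batch.

- In weeks one and two, assemble each promoter (about 700 bp, or the toolkit version) with mNeonGreen and the same terminator. Sequence them and integrate at one locus, avoiding plasmid copy variation. Include a TEF1 reference and a nonfluorescent control.
- In week three, confirm single integration by PCR, freeze three clones each, and screen in synthetic medium with 2% glucose, galactose or ethanol.
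- In weeks four to six, run flasks in the group's medium from OD600 0.1, repeating on separate weeks. Sample at about 6, 12, 24, 48 and 72 hours, and every four hours around glucose exhaustion, recording OD and glucose. Stagger starts to suit your bookings, or validate brief formaldehyde fixation against live cells. Collect 10,000 singlets at fixed settings.
- In week seven, take median fluorescence, subtract the time-matched blank, and divide by log-phase TEF1, because TEF1 itself changes later. Plot time courses and tabulate strength by phase, with variation between clones.

mNeonGreen is stable, so a lingering signal doesn't prove a promoter is still active. Confirm any important switch-off by RT-qPCR.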